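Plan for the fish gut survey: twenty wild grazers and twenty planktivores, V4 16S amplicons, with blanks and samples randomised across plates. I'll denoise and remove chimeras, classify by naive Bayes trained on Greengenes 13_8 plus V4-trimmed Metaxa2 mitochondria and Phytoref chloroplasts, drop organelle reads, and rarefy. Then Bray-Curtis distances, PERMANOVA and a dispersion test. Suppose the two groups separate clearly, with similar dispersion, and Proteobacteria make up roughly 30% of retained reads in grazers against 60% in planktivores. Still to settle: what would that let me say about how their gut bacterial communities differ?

The first thing I considered is whether the expanded organelle reference could swallow real bacteria. Mitochondria descend from Alphaproteobacteria, so a poor reference could pull some Rickettsiales-like reads into the discarded bin. But to turn a true 60% Proteobacteria into 30%, you would have to lose about 70% of the proteobacterial reads, specifically in grazers. Common fish gut groups such as Vibrionaceae are far from mitochondria in V4 and well represented in Greengenes, so that is implausible. The added references mainly help, by catching dietary and host organelle reads that would otherwise pass as bacteria.

Grazers may also yield many algal chloroplast reads, leaving less depth after filtering. You remove these before rarefying, which is the right order, so this matters only if many grazers fall below your threshold or are left with reads resembling the blanks. Your read counts will show that directly, and modest differences in depth would not create a twofold gap.

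With plates randomised and dispersion similar, you could say that the sampled grazers and planktivores differ in gut bacterial composition, and that the PERMANOVA result reflects a shift in the typical community rather than just greater variability in one group. Report its R² alongside the finding that Proteobacteria make up about twice the share of retained reads in planktivores, roughly 60% against 30%. That is a relative abundance, so it could reflect more Proteobacteria in planktivores or more of other bacteria in grazers. It describes what is in the gut, including bacteria arriving with food, and shows an association with feeding group without separating diet from host species or habitat. Within that ordinary scope, your reading stands.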